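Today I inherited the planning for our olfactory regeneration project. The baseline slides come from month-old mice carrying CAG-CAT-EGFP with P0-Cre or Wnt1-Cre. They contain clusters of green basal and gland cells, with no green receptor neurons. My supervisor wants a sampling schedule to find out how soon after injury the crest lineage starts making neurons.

These slides show green wherever Cre once rearranged the transgene and the cell still expresses it detectably. Our zero baseline could therefore belong to the reporter. With either driver, CAG-CAT-EGFP can label adjacent cells and miss the neurons, while P0-Cre with ROSA26-lacZ labels a portion of them. I could end up crediting injury with a contribution that was already there.

Findings elsewhere are inconsistent, so I will check our baseline before scheduling anything. I will put both drivers on ROSA26-lacZ, retaining the EGFP crosses for comparison. I will immunostain both reporters alongside OMP, take thresholds from Cre-negative littermates, and count across the epithelium because clusters are scattered.

I also need two controls per reporter. Germline Cre should label almost every OMP-positive cell at our sampling ages, including after injury. A Cre known to act in the neurons' precursors when our drivers do should recombine it efficiently. If either fails, I cannot interpret a zero.

If uninjured neurons are labelled, I will look for local Cre expression before calling them crest-derived, and design the time course around change from that baseline.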